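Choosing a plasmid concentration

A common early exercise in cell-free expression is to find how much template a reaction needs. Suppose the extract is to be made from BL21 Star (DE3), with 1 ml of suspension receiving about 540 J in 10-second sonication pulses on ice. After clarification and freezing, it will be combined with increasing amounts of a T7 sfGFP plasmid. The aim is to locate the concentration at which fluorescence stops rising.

The conventional preparation omits run-off for T7 expression in this strain, and its weakness is that it takes no account of sonication energy. Run-off is a 1-hour incubation of clarified lysate at 37°C, followed by another spin. In lysate over-sonicated to about 1,070 J/ml, it raises protein yield even in BL21 Star (DE3), so omitting it there wastes recoverable activity.

Here the energy is about 540 J/ml, and that weakness does not come into play. This moderate dose generally produces highly active extract with no run-off. Rosetta-gami extract would benefit from the step when making sfGFP, even at this dose, but the present exercise uses BL21 Star.

Clarify the lysate, keep it cold and freeze it in aliquots. Prepare replicate reactions across a plasmid dilution series, including one without DNA, and use the same extract batch throughout. Subtract the no-DNA fluorescence and plot the remainder against plasmid concentration. Keep the ordinary preparation, and choose the lowest concentration that reaches the top of the curve.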